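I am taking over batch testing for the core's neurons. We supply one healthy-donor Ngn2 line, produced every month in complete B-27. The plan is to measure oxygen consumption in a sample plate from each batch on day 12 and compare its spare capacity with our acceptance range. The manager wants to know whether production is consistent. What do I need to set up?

Does the medium matter? Complete supplement can hide the spare-capacity deficit of presenilin-mutant neurons at day 12. Moving to a B-27 minus antioxidants recipe on day 5 reveals it by day 20, or day 12 with miR-9/9* and miR-124. That varies by lab, so with mutants I would check both media on both days, switching for a repeatably larger deficit with healthy controls.

But I have one healthy line and no disease difference to uncover. My question is whether batches match as we produce them. I'll keep complete B-27 and test on day 12.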